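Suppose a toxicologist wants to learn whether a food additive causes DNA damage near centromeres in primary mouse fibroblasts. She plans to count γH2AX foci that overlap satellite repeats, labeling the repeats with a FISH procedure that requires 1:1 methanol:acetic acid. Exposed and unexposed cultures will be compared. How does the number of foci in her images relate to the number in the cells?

Ignoring background, counted foci equal true foci multiplied by the fraction still detectable after processing. In human U2OS cells, acid before antibodies makes that fraction small, whereas acid after completed staining leaves counts near methanol-only values, at lower contrast. She should anticipate the same in fibroblasts but verify it, especially as results vary between labs. Dividing each order's count by a matched methanol-only count estimates its relative retention. She should fix in methanol, apply both antibodies, add acid, and then perform FISH, adopting this sequence if its ratio stays near one.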